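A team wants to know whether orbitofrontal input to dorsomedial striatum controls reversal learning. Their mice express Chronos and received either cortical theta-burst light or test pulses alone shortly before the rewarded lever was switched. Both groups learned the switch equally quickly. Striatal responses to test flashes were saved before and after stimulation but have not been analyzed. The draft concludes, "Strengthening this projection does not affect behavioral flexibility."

**1. What must be true for that conclusion to follow?**

The projection must actually have strengthened. Slice protocols deliver in certain awake preparations and fail in others. Here, theta-burst, like 5 Hz, is likely to leave responses about where controls are, so the team may have compared two physiologically similar groups.

**2. How can the saved recordings settle this?**

Express peak-to-peak responses as 100 × amplitude / mean baseline amplitude, and average electrodes within each mouse. Subtract the controls' change from the theta-burst group's change over matching times. A narrow confidence interval around zero means that appreciable strengthening was never achieved, and its behavioral role remains untested.

**3. What experiment would be more informative?**

Five minutes of 60 Hz light can strongly depress this response, allowing the team to ask whether reducing it affects reversal. They should validate that effect first, because it rests on little evidence and laboratories' experiences are mixed. They should also measure speed and cortical spiking, since slowing or altered excitability could affect lever pressing without any synaptic change.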